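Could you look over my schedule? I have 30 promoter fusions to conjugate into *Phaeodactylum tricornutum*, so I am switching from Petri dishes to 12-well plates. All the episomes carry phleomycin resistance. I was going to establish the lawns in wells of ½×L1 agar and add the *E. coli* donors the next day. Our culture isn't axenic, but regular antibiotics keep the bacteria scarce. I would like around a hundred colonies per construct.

Change the agar so that it contains 5% LB from the moment you seed the diatoms. Pre-growth with LB can give about twice the cells, each about twice as likely to yield a colony. Mineral agar alone would sacrifice that advantage, and bacteria as scarce as yours do not justify the loss.

1. Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB.
2. Seed 4 × 10⁷ diatoms per well and grow for a day at 18°C in the light.
3. Check for bacterial overgrowth, then overlay with 50 µL of hundredfold-concentrated donor. Leave one well without donor.
4. Dry the wells and incubate in darkness at 30°C for 90 minutes.
5. Allow two days of recovery under growth conditions, then select on ½×L1 with 20 µg/mL phleomycin for 7–10 days.

Expect roughly 200 colonies per well. The size of the gain is not well established across strains, so check yours by mating matched cell numbers raised with and without LB.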